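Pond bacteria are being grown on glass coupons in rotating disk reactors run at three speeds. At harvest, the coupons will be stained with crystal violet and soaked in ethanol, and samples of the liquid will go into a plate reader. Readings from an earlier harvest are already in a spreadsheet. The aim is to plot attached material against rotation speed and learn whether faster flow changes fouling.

A reading arises in two stages: the film binds a dye mass B, and ethanol releases a fraction r of it. The instrument therefore sees only E = rB. Comparing two speeds gives E₂/E₁ = (r₂/r₁)(B₂/B₁), which equals the ratio of bound dye only when the recoveries match.

Flow can alter a film's density and composition, so they need not match. If binding doubled while recovery halved, E would stay the same. Further replication would merely estimate that misleading value more precisely. The missing quantity, (1 − r)B, is still on the coupon, so it must be measured there.

1. Rinse each coupon three times in water, stain for two minutes in 0.05% crystal violet, and rinse three times more. Treat uninoculated coupons from each condition identically as blanks.
2. Submerge in a fixed volume of ethanol, rock gently for one hour, and read at 570 nm.
3. Drain each coupon and record its color over a white surface.
4. Whatever its appearance, submerge it for one hour in the same volume of 10% (v/v) acetic acid, then read at 570 nm against that acid. If stain remains, repeat at all speeds until readings near the blank.
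5. Run standards in both solvents at the samples' well volume. Since corrected absorbance A equals a solvent-specific slope k times concentration, an extract of volume V, diluted D-fold, contains a mass ADV/k.

Calling the combined acid mass R, we obtain B ≈ E + R and r ≈ E/(E + R). Report E, R and B for each speed. Whether speed actually affects r has to be checked this way, and ethanol alone will do if r is close to one or constant. A claim of equal staining requires confidence intervals for differences in B that exclude meaningful changes. Because B includes dye bound to matrix, cell numbers need a separate measurement.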